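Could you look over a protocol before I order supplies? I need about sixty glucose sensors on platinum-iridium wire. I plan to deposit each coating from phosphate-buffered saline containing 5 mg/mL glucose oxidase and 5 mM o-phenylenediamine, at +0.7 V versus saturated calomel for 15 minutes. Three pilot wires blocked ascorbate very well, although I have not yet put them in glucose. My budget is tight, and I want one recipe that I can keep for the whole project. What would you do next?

Raise the monomer to 300 mM, near saturation, before you commit to a batch. The amount of active enzyme trapped can depend strongly on monomer concentration. Your bath has plenty of enzyme per monomer molecule, but that ratio does not predict loading. Your pilot wires could block ascorbate perfectly well and still be tens of times less sensitive than they should be.

This advice rests on limited evidence, and other laboratories have had mixed results, so keep your present recipe as a comparison.

1. Record each bare wire's current in 1 mM ascorbate.
2. Coat several wires per recipe, using your current potential and time. Include your own bath, 300 mM monomer with 5 mg/mL enzyme, and 300 mM with 1 mg/mL. The last should cost little or no sensitivity, and it is where you can save money.
3. Also try the concentrated bath in distilled water without added electrolyte. Sealing will take minutes instead of seconds, but interference may be a few times lower.
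4. Add glucose until the response approaches a plateau, and fit J = Jmax/(1 + KM/[glucose]), where J is current density. Sensitivity is about Jmax/KM. A small Jmax suggests little active enzyme, whereas a large KM suggests hindered access.
5. Divide each wire's glucose slope by its hydrogen peroxide slope. Aim for around 2%. A much smaller value with a normal peroxide response points to the enzyme.
6. Divide coated by bare ascorbate current at 1 mM, looking for 0.1–0.3%. Test lower concentrations too, since rankings can reverse.
7. Select the recipe with the lowest ascorbate current relative to glucose current, at 1 mM each or at your sample's levels.

The lowest adequate monomer concentration is unknown, so make any later reduction in steps, alongside 300 mM controls. Recalibrate stored sensors as well, because long-term stability has not been established.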